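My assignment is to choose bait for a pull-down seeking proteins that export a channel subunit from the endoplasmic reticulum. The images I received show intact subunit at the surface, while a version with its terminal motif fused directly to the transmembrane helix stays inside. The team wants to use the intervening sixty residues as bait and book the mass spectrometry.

That bait assumes the deleted region recruits something. Yet the fusion may simply have lost the basic residue that seats the helix, leaving me hunting a nonexistent partner. I will check the junction and, if that residue is missing, compare the bare truncation with versions carrying the residue, the motif, or both. If only the combination escapes, the remaining region is dispensable for at least some export, and I should reconsider the bait. If it stays trapped, larger segments deserve testing. The booking can wait for that answer.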